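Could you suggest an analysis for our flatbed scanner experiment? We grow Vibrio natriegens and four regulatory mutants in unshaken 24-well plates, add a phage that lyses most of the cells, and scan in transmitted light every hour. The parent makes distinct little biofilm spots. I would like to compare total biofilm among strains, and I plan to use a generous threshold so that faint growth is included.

Guard against overcounting first. After lysis, matrix-deficient cells can form large clumps absent from the parent, and a generous threshold would count these and hide the defect. Scan a strain lacking essential matrix synthesis genes, with and without phage, over the full run. This also tests whether the effect, which has narrow supporting evidence, occurs in your system. If clumps appear, choose a maximum object area that rejects them but keeps mature parental spots. Apply it to every well, then sum the retained inverted intensity. If their sizes overlap, label the matrix instead.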